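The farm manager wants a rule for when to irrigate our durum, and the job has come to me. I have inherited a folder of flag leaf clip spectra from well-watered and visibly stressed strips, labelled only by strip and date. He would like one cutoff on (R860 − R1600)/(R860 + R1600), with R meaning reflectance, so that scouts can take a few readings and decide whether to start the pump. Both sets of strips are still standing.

A cutoff only transfers if the scouts measure what I calibrated, and these labels omit which surface faced the probe. The bottom of a flag leaf tends to give higher near-infrared and lower 1600 nm reflectance, so it scores wetter with no extra water in the leaf. Tissue structure or dry matter is the probable reason. If I calibrate on tops and a scout reads bottoms, we could irrigate late.

I cannot repair the folder with an offset, since the surfaces are unknown and the gap may depend on watering. I will collect new top and bottom pairs in both sets of strips, then test surface, watering and their interaction, keeping the pairing. I especially want to see how the surface gap compares with the stress gap.

Equivalent water thickness from a PROSPECT fit should be less vulnerable, though that is not widely verified. I will test it likewise and check both measures against (fresh mass − dry mass)/area.

Only then will I set the cutoff. If we keep the simple index, I will calibrate on tops alone and print that requirement on the scouts' card.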